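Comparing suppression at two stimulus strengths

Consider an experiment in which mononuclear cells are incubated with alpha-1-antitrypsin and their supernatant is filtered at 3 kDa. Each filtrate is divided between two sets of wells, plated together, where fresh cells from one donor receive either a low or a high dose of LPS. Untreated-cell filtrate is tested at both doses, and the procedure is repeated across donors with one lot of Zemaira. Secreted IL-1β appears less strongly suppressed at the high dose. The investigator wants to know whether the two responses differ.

Unequal suppression calls for a check of the protein when the conditions being compared use different preparations. Filtrate activity follows the free thiol at Cys232, and a thiol-poor product can be inactive at a matched protein concentration. In this design, however, both LPS doses receive portions of the very same filtrate at the same time. The starting protein cannot account for a difference between them, and the standard paired analysis is appropriate.

First confirm that all readings lie within the range of the IL-1β standard curve, diluting and repeating any that exceed it. Average the replicate wells. For each donor and dose, divide release in treated filtrate by release in control filtrate and take the natural logarithm. Subtract the low-dose value from the high-dose value, and test these differences against zero with a one-sample t test, counting each donor once.

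Report the mean difference with its confidence interval, together with percentage suppression at each dose, calculated as 100 × (1 − geometric mean ratio). An interval lying wholly above zero supports weaker proportional suppression at the higher dose.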